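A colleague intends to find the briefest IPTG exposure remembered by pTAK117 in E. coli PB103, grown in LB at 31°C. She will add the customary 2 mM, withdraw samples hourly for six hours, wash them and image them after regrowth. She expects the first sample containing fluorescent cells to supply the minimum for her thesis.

The plan needs a concentration series. Although 2 mM works when left in the culture, it misses a half-hour pulse and can miss an hour. At 10 mM, half an hour switches about a third to a half of these cells. Her time course could therefore yield a minimum more than double what the circuit can achieve, however closely she spaces the samples.

She should test 2, 5, 10 and 20 mM, each for 15, 30 and 60 minutes. The entire range matters, because 5 mM can fail completely and switching can level off by 10 mM with many cells still off. Alongside, she needs uninduced cells, continuously induced cells and a pulsed construct without the feedback repressor.

After two washes and three hours of inducer-free growth, she should classify at least 500 cells per condition. The cutoff must come from uninduced cells, since pulsed cells can be three to four times dimmer than continuously induced ones.

I recommend replacing the hourly series with this grid and quoting each minimum with its dose, fraction switched and time since washout.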